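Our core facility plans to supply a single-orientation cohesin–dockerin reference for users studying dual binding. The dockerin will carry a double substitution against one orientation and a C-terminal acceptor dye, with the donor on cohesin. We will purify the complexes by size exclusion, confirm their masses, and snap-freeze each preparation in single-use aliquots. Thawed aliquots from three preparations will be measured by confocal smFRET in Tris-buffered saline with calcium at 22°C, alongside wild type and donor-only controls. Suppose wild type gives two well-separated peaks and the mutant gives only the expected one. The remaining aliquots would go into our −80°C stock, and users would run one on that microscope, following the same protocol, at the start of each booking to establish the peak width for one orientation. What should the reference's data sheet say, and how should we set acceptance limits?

The result you describe would support using this reference. A single peak could conceal two orientations with similar FRET efficiencies, but your wild type shows that these dye positions resolve them. Rapid exchange could also merge two peaks, yet that should give an intermediate position, whereas the mutant sits at the expected one. Dissociation or an inactive acceptor would feed the donor-only population, which your control locates. Freezing damage is covered because you validate thawed aliquots from three preparations, and users will work with the same microscope, buffer and temperature.

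The remaining risk lies in interpretation. Width depends on photon counts and mean efficiency, so a broader peak in a user's sample need not mean dual binding. Under matched conditions, though, I am fairly confident that the mutant provides a sound baseline.

Go ahead as planned. The data sheet should identify the substitutions, dyes and labelling sites, lot, confirmed masses, and single-use storage at −80°C. Give the buffer and calcium concentration, measurement dilution, 22°C temperature, laser power, burst selection and correction factors. Show the mutant, wild-type and donor-only histograms, and describe the material as having one detectable orientation under these conditions, with its width applying at the stated efficiency and burst sizes. From the validation aliquots, tabulate peak centre, fitted width, donor-only fraction and the fraction of bursts in the other orientation's window. Set limits at the mean plus or minus three standard deviations for centre and width, with upper limits only for the two fractions, and require the same minimum burst count used in validation. Because three preparations estimate variation only roughly, mark the limits as provisional and recalculate them after about twenty bookings. A failed run calls for a fresh aliquot, and a second failure for an instrument check.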